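A screen built around the typical success throws away successes that look different. Cells engineered to make the clock repressor CRY1 can hold less of it in total than their parents, possibly through feedback, while repressing its targets more strongly. Selecting for extra protein then discards working clones. It is safer to confirm the introduced protein and measure what it does.

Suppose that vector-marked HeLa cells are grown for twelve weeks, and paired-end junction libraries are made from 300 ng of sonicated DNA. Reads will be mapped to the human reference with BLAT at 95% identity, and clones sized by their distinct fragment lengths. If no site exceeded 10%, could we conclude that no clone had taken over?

Whole-read identity, like total protein, is a property that a real case can lack. All reads from one integration cover the same flank, so they can fail together, probably where the line differs from the reference. The remaining clones then fill the table, and a culture dominated by one clone looks diverse.

The conclusion is therefore unsafe, because a 95% cutoff can silently erase the largest clone. Remap with BWA-MEM without it, requiring high mapping quality, an exact match over the first three genomic bases and at least 60 aligned bases. Test the settings on clones of known copy number. Counting needs its own repair, since large clones exhaust the possible fragment lengths and read low even after correction. Check leading sites by raw reads, allowing for PCR bias, and put unique molecular identifiers in future linkers.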